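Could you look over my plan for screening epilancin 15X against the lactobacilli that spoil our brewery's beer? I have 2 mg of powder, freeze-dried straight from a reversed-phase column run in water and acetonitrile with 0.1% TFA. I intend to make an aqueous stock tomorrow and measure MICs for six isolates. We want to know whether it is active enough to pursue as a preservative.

Postpone the plates by four or five days. Your powder retains trifluoroacetate, which can make this peptide look much weaker even at levels the lactobacilli would not notice. Drying from water will not remove it.

Dissolve the powder in about 6 mL of 2 mM HCl, freeze it in liquid nitrogen, and lyophilize overnight. Do this at least three times in total, so that TFA evaporates and chloride takes its place. Avoid much stronger acid, which can damage the peptide. Only then make your stock in sterile water, measure its concentration, and screen the isolates.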